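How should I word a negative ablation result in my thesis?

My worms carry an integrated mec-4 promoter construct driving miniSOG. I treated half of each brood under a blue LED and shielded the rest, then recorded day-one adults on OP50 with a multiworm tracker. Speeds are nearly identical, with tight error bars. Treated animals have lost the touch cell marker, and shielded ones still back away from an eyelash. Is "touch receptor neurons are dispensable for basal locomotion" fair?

That sentence needs one more comparison, between your shielded worms and animals without the construct. Simply expressing miniSOG in touch neurons can compromise locomotion, leaving treated and shielded siblings equally slow. The eyelash response does not exclude this, because worms can respond to touch and still crawl poorly.

Record carriers and background-matched noncarriers, each with and without LED treatment, alongside a mec-4 loss-of-function mutant. Use hermaphrodites on food, protected from vibration, stray light and temperature shifts. Allow 30 minutes for settling and film for 15. Then estimate these differences with confidence intervals, accounting for plate and day:

- The transgene effect, which matters most, is shielded carriers minus shielded noncarriers.
- The light effect is treated noncarriers minus shielded noncarriers.
- The added ablation effect is treated carriers minus shielded carriers, minus the light effect.

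Your wording holds for these conditions if both carrier groups match noncarriers and the mutant is slow. If shielded carriers are slow, try a lower-expression line or acute ACR1 silencing, checking that baseline too. The dark defect is poorly characterized and reports conflict, so rely on your own measurement.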